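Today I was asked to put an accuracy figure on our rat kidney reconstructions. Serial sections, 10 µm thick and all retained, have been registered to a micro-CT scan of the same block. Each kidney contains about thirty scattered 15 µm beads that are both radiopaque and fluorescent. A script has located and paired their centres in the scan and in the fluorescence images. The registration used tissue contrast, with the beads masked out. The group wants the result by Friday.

Validation distances come from locating the same point in two images, mapping one location across, and measuring the gap. Any mistake in locating the point goes into that gap. When a person judges anatomical landmarks by eye, her mistakes can outweigh the registration's and recur on every attempt. In that case I'd have both her and the algorithm work through a simulated stack with known transforms.

Here, though, the points are bead centres found by a script. Nobody decides where a structure ends, and each bead spans only two or three sections. The beads were also masked during fitting, so they are independent fiducials. Ordinary target registration error will do, and there is no annotator to calibrate.

For each bead I'll take its section position p, its CT position q and the fitted mapping T, then calculate |T(p) − q| in 3D, in micrometres. I'll report the median, 95th percentile and bead count per kidney, along with section thickness and CT voxel size. Then I'll look over the overlays at the largest distances and send it off.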